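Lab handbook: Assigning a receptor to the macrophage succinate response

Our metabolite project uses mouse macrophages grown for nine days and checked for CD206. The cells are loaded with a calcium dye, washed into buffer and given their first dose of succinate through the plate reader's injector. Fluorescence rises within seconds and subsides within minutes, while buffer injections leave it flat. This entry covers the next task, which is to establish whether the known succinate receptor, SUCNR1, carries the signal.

A metabolite left with cells for days can act through a product that accumulates, as kynurenine can through quinolinate. Such cases need an enzyme block and product rescue.

1. Check the exposure time. These cultures are nine days old, but they respond seconds after meeting succinate, so proceed directly to receptor testing.
2. Run a pH-matched dose series to find a submaximal dose, where inhibition is easiest to see.
3. Compare control and SUCNR1-deficient cells, because a lost response supports the assignment.
4. Finish with ionomycin to confirm that silent cells can report calcium.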